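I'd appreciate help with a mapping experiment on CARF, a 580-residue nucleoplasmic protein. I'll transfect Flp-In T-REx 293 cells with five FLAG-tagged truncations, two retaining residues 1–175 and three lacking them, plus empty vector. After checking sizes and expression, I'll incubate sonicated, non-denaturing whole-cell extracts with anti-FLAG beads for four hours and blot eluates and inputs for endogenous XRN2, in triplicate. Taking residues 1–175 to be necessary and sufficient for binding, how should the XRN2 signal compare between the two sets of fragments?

The XRN2 signal in each eluate depends on how much FLAG fragment is captured, whether that fragment carries a functional binding site, and whether XRN2 is available to it. Given that residues 1–175 are necessary and sufficient, the binding site divides the constructs cleanly, so the question is whether anything else could override that division.

One possibility is localisation. A truncation could lose its nuclear targeting signal and remain in the cytoplasm, apart from the largely nuclear XRN2. To produce a false negative, however, that separation would have to persist through the experiment, or the complex would have to form only inside an intact nucleus. Sonication breaks the nuclei and mixes the compartments, and four hours under non-denaturing conditions gives the proteins ample opportunity to associate. A mislocalised fragment containing 1–175 should therefore still bind, while the other three lack the site wherever they reside. The experiment consequently maps binding capacity, without showing where each fragment meets XRN2 in a living cell.

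A second possibility is that fragments lacking 1–175 associate with endogenous full-length CARF, or with RNA, and recover XRN2 indirectly. Blurring the result would require a stable bridge involving a substantial share of the captured bait. Nothing given points to one, and overexpressed fragments should considerably outnumber endogenous CARF, so a faint trace is the most that would reasonably be expected.

Both fragments retaining residues 1–175 should therefore give a clear XRN2 band in the eluate, while the three lacking them should give little or none, comparable to empty vector. XRN2 should be similar across all inputs. The two positive bands need not be equally intense, since expression and capture of the fragments may differ, but the contrast between the sets should be clear with the design as it stands.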